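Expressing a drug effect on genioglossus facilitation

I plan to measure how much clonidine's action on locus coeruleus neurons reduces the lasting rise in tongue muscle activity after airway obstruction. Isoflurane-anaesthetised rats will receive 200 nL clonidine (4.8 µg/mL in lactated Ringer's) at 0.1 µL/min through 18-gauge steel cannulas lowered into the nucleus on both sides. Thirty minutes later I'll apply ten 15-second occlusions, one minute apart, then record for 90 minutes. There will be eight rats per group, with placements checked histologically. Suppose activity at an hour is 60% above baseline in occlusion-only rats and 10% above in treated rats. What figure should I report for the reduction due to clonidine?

Let's put the tempting arithmetic on the board first. Facilitation falls from 60% to 10%, which is 50 percentage points, or 83% of the response. To credit that to clonidine, we need everything else done to the treated rats to be nearly harmless.

Now let's draw the cannula to scale. An 18-gauge tube is about 1.27 mm across. The rat locus coeruleus is roughly 0.3 mm wide and about a millimetre long. We are lowering something several times wider than the nucleus into it, on both sides, which will crush or displace much of it and cut nearby fibres. If facilitation depends on these neurons, as our hypothesis says, the insertion alone could remove most or all of it. Thirty minutes won't repair that, and occlusion-only rats have no such injury. Histology showing a track on target would not reassure us, since it would also be showing a lesion.

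Then we have the fluid. The 200 nL, delivered over two minutes, is an ordinary microinjection and a minor insult beside the cannula. However, lactated Ringer's contains about 28 mM lactate, which can excite locus coeruleus neurons, so we can't assume it is inert either. The clonidine, at roughly 20 µM, could well silence intact neurons, but silencing and destruction predict the same result here.

So we have no figure to report for clonidine itself. The 83% describes cannulation, vehicle and drug together, and damage probably accounts for much of it. Vehicle given through the same cannulas would probably also blunt facilitation, leaving little for the drug to reduce. We should switch to glass micropipettes or injectors of about 33 gauge or finer, keep any guides well above the nucleus, and add an identically injected vehicle group, preferably using artificial cerebrospinal fluid. If that group retains facilitation, we report 100 × (vehicle rise − clonidine rise)/vehicle rise.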